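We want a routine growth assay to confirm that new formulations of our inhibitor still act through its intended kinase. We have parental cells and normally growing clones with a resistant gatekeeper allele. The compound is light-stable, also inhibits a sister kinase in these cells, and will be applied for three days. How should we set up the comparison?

You would be judging an altered part by overall performance, which a change of strategy can preserve. A clumsy mouse can match a healthy one's time across a beam by crawling. Your clones might likewise keep pace despite a weakened enzyme by relying on the sister kinase. Since your compound hits that too, resistance could vanish or reverse, and good formulations would fail. The evidence for this is indirect, so test the clones first.

Measure mutant and wild-type phosphorylation of a separate substrate without drug, normalized to enzyme amount. Alongside your compound, titrate a selective sister-kinase inhibitor, a second target inhibitor that spares the sister and that the mutant enzyme resists, and an unrelated drug. If the clones are hypersensitive only to compounds hitting the sister, build the assay on a more active resistant allele.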